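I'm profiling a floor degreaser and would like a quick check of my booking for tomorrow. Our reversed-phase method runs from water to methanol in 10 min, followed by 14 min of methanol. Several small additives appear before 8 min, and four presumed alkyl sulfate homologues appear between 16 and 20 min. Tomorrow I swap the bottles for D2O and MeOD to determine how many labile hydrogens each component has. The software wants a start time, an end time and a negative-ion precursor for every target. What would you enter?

Enter 8 to 22 min for all four homologues, and use that range when matching peaks afterward. Molecules with a polar head and long apolar tail that normally emerge during the methanol hold can arrive many minutes sooner in deuterated eluents, sometimes by about ten. Check 10 to 13 min first for sharp, crowded peaks. Windows centered on today's times could miss the whole series, while the late end covers anything that stays put.

The early additives can start at their usual times ±0.4 min.

For precursors, add (n−1) × 1.00628 to each normal m/z, where n counts hydrogens on O, N or S. A simple alkyl sulfate, counted as its acid, keeps its mass. Isolate about 1 m/z and watch for carbon-13, 0.0029 Da below a deuterium shift.

Support for the early elution comes from a single laboratory and column type, so run early and late standards in both eluents before narrowing either window. Confirm pairs by accurate mass, fragments and orderly movement of the homologues. If one is missing, inspect the earlier full scans first.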